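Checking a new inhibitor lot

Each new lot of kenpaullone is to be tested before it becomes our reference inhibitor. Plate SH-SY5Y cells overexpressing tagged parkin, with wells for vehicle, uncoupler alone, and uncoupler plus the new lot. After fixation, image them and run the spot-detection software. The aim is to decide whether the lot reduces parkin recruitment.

Puncta counts in these cells can register depolarization yet miss partial inhibition. Most likely the few large puncta fade and contract without vanishing, though counts might just be noisier.

1. Allow large objects during segmentation, because a cell may have only one or two big clusters.
2. Sum each cell's punctum areas, and divide mean punctum fluorescence by the mean in its remaining cytoplasm. Both measures detect kenpaullone's partial effect.
3. Report the proportion of cells without puncta, since they have zero area and no ratio.
4. Accept or reject the lot on area and relative intensity.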